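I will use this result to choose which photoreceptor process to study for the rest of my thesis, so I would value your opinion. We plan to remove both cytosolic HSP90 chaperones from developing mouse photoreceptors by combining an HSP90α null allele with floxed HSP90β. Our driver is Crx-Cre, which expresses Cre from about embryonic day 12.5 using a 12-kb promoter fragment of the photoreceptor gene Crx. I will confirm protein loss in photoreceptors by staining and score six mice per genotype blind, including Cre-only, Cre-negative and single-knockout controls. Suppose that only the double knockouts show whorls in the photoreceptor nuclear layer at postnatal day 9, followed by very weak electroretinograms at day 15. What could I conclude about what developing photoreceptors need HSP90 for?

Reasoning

Cre toxicity or loss of either chaperone alone could damage a retina, but the Cre-only and single-knockout controls cover those possibilities. A defect confined to double knockouts, scored blind in six mice per genotype, would convincingly indicate that the two isoforms compensate for each other. Electroretinograms are still maturing at day 15, but controls of the same age account for that.

The location of the deletion is less secure. Crx is also expressed in bipolar cells, and a promoter fragment active from embryonic day 12.5 may drive Cre in progenitors that produce other retinal cell types. Recombination is permanent, so even brief expression removes HSP90β from every descendant. Because HSP90α is absent throughout the animal, all those descendants become double knockouts. Staining that confirms loss in photoreceptors does not establish that their neighbors are spared.

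This matters particularly for whorls. The photoreceptor layer is held in order by apical junctions, formed first with progenitors and later with Müller glia at the outer limiting membrane. Damage to either partner can buckle the layer. Whorls could therefore arise from HSP90 loss in progenitors or glia, and would not by themselves demonstrate a photoreceptor polarity or adhesion defect.

The weak electroretinogram might suggest a requirement in phototransduction or outer segment assembly. However, the whorls appear when outer segments are only beginning to form, six days before the recording. Cells lacking all cytosolic HSP90 lose many client proteins and commonly die, and a dying or disorganized layer would respond weakly whatever failed first.

The result would show with good confidence that cytosolic HSP90 is needed in the Crx-Cre lineage for normal retinal organization and function. It would not identify a photoreceptor process, and there is a real risk that the whorls originate in other cells. Before the thesis is committed, recombination should be mapped with a Cre reporter alongside progenitor and Müller markers, and earlier retinas should be examined to see whether cell death or junction breakdown comes first.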